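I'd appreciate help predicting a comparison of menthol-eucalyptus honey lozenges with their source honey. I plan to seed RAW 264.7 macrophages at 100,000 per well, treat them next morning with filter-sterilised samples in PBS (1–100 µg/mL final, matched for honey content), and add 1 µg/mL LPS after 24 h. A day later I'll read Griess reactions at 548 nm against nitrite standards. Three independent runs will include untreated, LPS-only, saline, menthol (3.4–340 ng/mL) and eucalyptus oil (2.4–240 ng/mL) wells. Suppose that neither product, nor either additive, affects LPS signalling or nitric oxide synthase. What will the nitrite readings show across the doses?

The readings should be flat across the doses. Every LPS-stimulated well, whether it received lozenge, honey, menthol, eucalyptus oil or saline, should give about the same nitrite as LPS alone, probably a few tens of micromolar. Untreated wells without LPS should stay near the bottom of the standard curve.

LPS at 1 µg/mL strongly induces nitric oxide synthase in RAW 264.7 cells, and the nitric oxide accumulates as nitrite over the following day. If the treatments leave both the signalling and the enzyme alone, equal numbers of cells will make equal amounts.

Nitrite could still fall if the samples killed cells, which would look like an anti-inflammatory effect, but your doses are too low for that to be likely. The top dose of 100 µg/mL is only 0.01% honey, whereas honey generally harms cultured cells at around the percent level. It adds roughly 0.5 mM sugar to a medium that already contains 11–25 mM glucose, so osmotic stress is negligible, and any acid or peroxide is heavily diluted. Menthol reaches only about 2 µM, and the eucalyptus oil is similarly dilute, both far below cytotoxic concentrations.

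Absolute nitrite may shift between your three runs with passage number and cell density. Expressed as a percentage of each run's LPS-only wells, the lozenge and honey curves should overlap at about 100%, with ordinary scatter and no dose trend.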